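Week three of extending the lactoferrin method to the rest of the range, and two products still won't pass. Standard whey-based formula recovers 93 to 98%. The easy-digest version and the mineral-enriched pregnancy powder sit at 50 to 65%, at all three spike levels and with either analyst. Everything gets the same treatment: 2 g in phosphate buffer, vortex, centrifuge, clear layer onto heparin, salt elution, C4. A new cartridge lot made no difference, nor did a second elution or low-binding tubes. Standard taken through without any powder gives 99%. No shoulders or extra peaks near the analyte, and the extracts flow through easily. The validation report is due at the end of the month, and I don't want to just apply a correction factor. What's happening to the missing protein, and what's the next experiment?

My best bet is that plain phosphate is leaving lactoferrin in the pellet or failing to favour its capture. Calcium and other metals in the pregnancy powder can inhibit heparin binding. The easy-digest product is less clear, though hydrolysate peptides may interfere.

Compare your current method with two pooled extractions, both in warm pH 8 phosphate and in fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0. The additives loosen matrix interactions and sequester metals, and work best together at this pH. Results vary between labs, especially for hydrolysed formula, so check each product and confirm that a standard still binds.

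If recovery stays below 90%, spike duplicate portions before extraction, into the clear supernatant, and into the final eluate. Include unspiked controls, and keep the pellets and column fractions.

- If only the earliest spike is low, the loss is in extraction. Add a third extraction and try 1 g of powder. If needed, extract with 0.5 M NaCl, diluting to about 0.1 M before loading. For the mineral powder, also try 20 to 50 mM citrate, rechecking binding.
- If the supernatant spike is also low, suspect competition or excess ionic strength. Passing the flow-through over a fresh cartridge may recover it. Dilute the extract with water to match the good formula's conductivity, load a quarter as much, or buffer exchange on a 30 kDa filter.
- If even the eluate spike is low, check integration and the C4 step.

Should the easy-digest recovery fall as the spiked extract stands, suspect residual protease and work cold and fast.

Confirm the fix at all three levels. If time runs out, validate the passing products and leave these two outside the scope for now.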